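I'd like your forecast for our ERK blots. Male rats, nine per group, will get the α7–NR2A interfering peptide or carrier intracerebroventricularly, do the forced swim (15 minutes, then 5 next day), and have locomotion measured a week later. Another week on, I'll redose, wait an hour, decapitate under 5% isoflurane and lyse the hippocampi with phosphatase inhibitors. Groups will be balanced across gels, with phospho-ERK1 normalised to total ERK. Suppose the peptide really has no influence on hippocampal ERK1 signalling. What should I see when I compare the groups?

The isoflurane catches my eye, because anaesthesia can shift hippocampal ERK phosphorylation within minutes. To create a group difference, though, exposure would have to differ between groups, and yours get the same brief procedure. Any shift should be shared. The swim is two weeks behind them, so its acute ERK response will be long gone, while the inhibitors and balanced gels cover dephosphorylation in the lysate and blot variation.

You should therefore see similar phospho-ERK1 to total ERK ratios in both groups. With carrier set to 100%, the peptide mean should sit near 100%, with overlapping scatter among the nine rats per group and, barring a chance result, no significant difference.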